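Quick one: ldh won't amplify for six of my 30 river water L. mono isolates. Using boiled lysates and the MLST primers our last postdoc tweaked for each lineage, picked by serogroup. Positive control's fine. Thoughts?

My best bet is primer mismatch. Serogroup only approximates lineage, and river water can yield lineage III or IV strains that type as IVb, IIb or IIa, so those six may be getting the wrong primers. Your positive control only shows that the primers work on that strain.

If the other loci amplified from the same lysates, the DNA is probably fine. Rerun ldh with the standard Institut Pasteur primers and your other lineage sets, using an annealing gradient of about 45 to 55 °C and 35 cycles, and sequence any clean band of the right size. Meanwhile, put the loci you already have into BIGSdb-Lm. Their nearest alleles should reveal the lineage, or flag another Listeria species.

If other loci are weak or missing too, suspect the lysates. Try a 1:10 dilution alongside a prs or 16S control PCR, then a column extraction with lysozyme pretreatment if that fails, since Listeria doesn't always boil open well. If the control amplifies but several MLST loci won't, confirm the species with an hly PCR.

Should ldh still refuse, send the six for whole-genome sequencing, which will probably cost less than redesigning primers and will show you the binding sites for next time.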